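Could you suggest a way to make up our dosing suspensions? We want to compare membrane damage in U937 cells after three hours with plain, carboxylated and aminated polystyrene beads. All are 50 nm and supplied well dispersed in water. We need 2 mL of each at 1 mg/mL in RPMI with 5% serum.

Be careful about asking one method to serve three surfaces. When candidates respond differently to a processing step, choosing the step can choose the winner. Neuroscientists meet this when comparing real and simulated activity patterns, where sampling the busiest moments favours recordings and sampling randomly favours simple simulations.

For you, that step is mixing. Selective clumping would alter one bead's dose and distort your toxicity ranking.

Specifically, sonication that works for plain and carboxylated beads aggregates aminated ones in your medium, by an unknown mechanism. Vortexing leaves them largely single at first, even though their measured charge nearly vanishes. Try both treatments on portions of each dilution and check promptly by light scattering. Use the gentlest that gives one main peak and polydispersity around 0.2 or below, expecting to vortex the aminated beads just before dosing.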